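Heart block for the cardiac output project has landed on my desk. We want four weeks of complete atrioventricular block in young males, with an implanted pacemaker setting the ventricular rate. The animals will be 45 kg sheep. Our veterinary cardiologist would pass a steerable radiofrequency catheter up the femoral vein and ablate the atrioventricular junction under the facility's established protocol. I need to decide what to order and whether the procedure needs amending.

Burning the node does remind me of a hazard in rat surgery. In male Sprague-Dawley rats near 200 g, an electrosurgical needle pushed into the heart at 20–25 W often sticks, and the animal bleeds to death. For those rats I would lay a polished, blunt tip on the outside of the heart and pilot it, since needles serve some labs better than others.

But what will actually touch our animals' hearts? It is an ablation catheter, arriving through a vein and resting against the inner lining of a sheep's heart. Nobody will drive a needle through the wall from outside, so there will be no embedded point to pull free and no needle track opening into the chest. Catheter ablation is an established way to produce block in large animals, and the rat problem gives me no reason to alter it.

I will order our usual catheters and pacemakers. We will have ventricular pacing ready before ablation, confirm that atria and ventricles beat independently, and provide routine aftercare. The protocol goes forward as written.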